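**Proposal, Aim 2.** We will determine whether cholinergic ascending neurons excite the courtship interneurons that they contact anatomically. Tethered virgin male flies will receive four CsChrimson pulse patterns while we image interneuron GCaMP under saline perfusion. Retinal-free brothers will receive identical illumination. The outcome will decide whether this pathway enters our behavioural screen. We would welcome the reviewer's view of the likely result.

**Review.** Many readers will ask whether the flies simply see the red light, but the retinal-free brothers already account for that.

My concern is that a yes-or-no decision rests on a signal in which opposing influences have already been combined. With such a signal, zero can mean either that nothing arrived or that what arrived was counteracted. The ascending neurons may deliver excitation that inhibitory circuits in the tethered male suppress. A response is possible, but so are four flat averages from a working pathway, which would then be wrongly excluded from the screen.

Changing pulse patterns does not reliably overcome this masking in live flies, so the aim should include disinhibition before any negative verdict. Expose unresponsive brains to 150 µM picrotoxin and 50 µM CGP54626 for 15 minutes, then restimulate in their presence. Test the mixture with 300 µM picrotoxin as well. Image dendrites at the contact, since an unmasked response may be unclear in axons. The brothers must also receive the drugs, which provoke spontaneous activity regardless of connectivity. Count the pathway as functional if stimulus-locked responses emerge in experimental males alone.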